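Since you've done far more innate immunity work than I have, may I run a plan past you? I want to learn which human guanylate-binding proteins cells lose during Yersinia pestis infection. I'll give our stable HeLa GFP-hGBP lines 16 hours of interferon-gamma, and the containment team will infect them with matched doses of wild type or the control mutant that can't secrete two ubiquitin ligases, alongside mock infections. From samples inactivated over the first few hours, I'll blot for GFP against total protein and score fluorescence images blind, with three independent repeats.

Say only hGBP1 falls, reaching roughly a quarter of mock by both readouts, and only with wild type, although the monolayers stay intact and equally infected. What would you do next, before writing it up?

My first reading is that infection selectively removes hGBP1, and that this depends on secretion of one or both ligases. A fall to a quarter within hours, seen by two methods, is a substantial effect.

What gives me pause is that both readouts follow GFP. Could you be watching something happen to the tag or its promoter? If so, the other GFP-hGBPs should fall too, assuming they share a vector, and they don't. General shutdown of protein synthesis is also a poor fit, since hGBP1 would have to be unusually short-lived and the shutdown absent with the mutant. Redistribution or quenching might mislead the microscope, but wouldn't remove a band from a whole-cell lysate. And your intact, equally infected monolayers take care of cell loss and unequal exposure.

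So I believe the result. Since your question concerns the cells' own proteins, I'd next probe the existing inactivated lysates with an hGBP1-specific antibody. Interferon-gamma will have induced the native protein, which runs near 67 kDa, well clear of the fusion at roughly 95 kDa. I'd expect it to fall as well, and checking needs no new infections.

Then I'd write it up with the time course and all three repeats, leaving direct ubiquitination as the proposed mechanism. Your conclusion stands: among the tagged hGBPs tested, hGBP1 is selectively lost, and that loss requires bacteria able to secrete the ligases.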